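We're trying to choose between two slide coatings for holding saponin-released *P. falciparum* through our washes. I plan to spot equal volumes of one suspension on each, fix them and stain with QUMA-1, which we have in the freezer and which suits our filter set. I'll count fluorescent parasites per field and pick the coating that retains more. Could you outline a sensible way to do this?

A hasty caption calling these spots "RNA quadruplexes" would be wrong, although the count itself would be unaffected. In fixed *P. falciparum*, much QUMA-1 signal looks nuclear and is DNase-sensitive. Anyone interpreting brightness as RNA therefore needs DNase, RNase and buffer-only slides. You only want to know how many parasites stay on the glass, and a parasite counts once whichever nucleic acid lights it up.

Spot the well-mixed suspension onto replicate slides of each coating, then fix, wash and stain them alike. Choose fields by the same rule on every slide, without first looking for crowded areas. Keep the exposure and detection threshold constant, and compare some fields with transmitted-light images to make sure you are counting parasites and separating neighbours. Average the counts per unit area for each slide, then compare coatings.

Describe the result as the number of QUMA-1-stained parasites retained. You need no nuclease digests for that claim, so go ahead and choose the coating that consistently holds more.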